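Gene therapy vectors can deliver an antibody that depletes chosen cells in macaques for months. Experience with HIV antibodies suggests that the animals will soon reject it, yet a simple mouse and macaque hybrid can persist. The forecast may be too gloomy because HIV antibodies are unusually heavily mutated.

Dual-energy CT identifies materials by comparing their absorption at two X-ray energies. Its body-size correction is built for iodine, whose absorption ratio changes more with size than calcium's does. Calcium is therefore overcorrected, and reads low in sequential abdominal scans.

In both, a trait of the reference class is treated as universal.

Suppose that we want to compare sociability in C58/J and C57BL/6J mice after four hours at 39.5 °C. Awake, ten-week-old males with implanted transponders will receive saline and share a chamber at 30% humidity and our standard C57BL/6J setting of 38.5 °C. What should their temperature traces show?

Here too, one calibration serves two classes, and will predict that the second resembles the first. C57BL/6J corresponds to iodine or the HIV antibodies, and its 1 °C excess of body over air is the embedded trait. Expect C57BL/6J to reach target and C58/J to exceed 40 °C, so that unequal heating could pass for a behavioural difference.

C58/J need about 5 °C less, although they rest cooler. The reason is unknown. Unlike a CT test object, a mouse can be harmed during calibration, so approach from below.

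1. Start two or three C58/J separately at 33.5 °C, reading every five minutes until stable.
2. Add 0.5–1 °C only after a plateau below target.
3. Lower the setting as any mouse nears 40 °C. Remove and cool it at 40.5 °C or if distressed.
4. Accept a setting that keeps every mouse at 39–40 °C throughout.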